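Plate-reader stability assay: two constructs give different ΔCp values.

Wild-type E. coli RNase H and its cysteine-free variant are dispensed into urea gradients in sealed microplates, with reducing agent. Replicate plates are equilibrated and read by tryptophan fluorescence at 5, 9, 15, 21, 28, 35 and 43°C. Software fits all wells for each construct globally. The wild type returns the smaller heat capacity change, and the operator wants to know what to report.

Likely cause: The coldest plates are probably distorting the wild-type fit. Its apparent two-state ΔG stays nearly level below 15°C, even under reducing conditions, whereas the variant's keeps falling. A global fit absorbs this by lowering ΔCp.

Check: Analyze each temperature separately to obtain ΔG. Fit the values from 15°C upward to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where T is in kelvin, Ts locates the stability maximum and ΔHs is the corresponding enthalpy. Overlay the 5 and 9°C results, looking for a consistent excess beyond replicate and extrapolation error.

Remedy: If the excess is present, rerun the global analysis without those plates. Remove temperatures one at a time from the cold end to verify that ΔCp rises to a steady value. Report that value, the cutoff and the omitted data. Test the variant separately, keeping its cold plates if they follow its curve, and only then compare constructs.

Caution: Extra wells narrow the error bars without correcting this bias. The plateau's mechanism is unresolved, and it does not show that the wild type is really more stable when chilled.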